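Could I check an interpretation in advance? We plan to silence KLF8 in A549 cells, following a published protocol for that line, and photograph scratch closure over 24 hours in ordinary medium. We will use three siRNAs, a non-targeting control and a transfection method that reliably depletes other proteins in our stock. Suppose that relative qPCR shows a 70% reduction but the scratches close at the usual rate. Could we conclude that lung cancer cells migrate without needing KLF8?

Poor delivery is the usual worry after a negative result, but your method already works in these cells. I am more concerned that the starting amount of target is taken on trust, and that your only check is a ratio.

A percentage reduction says nothing about how much there was to lose. The control is defined as one whether it contains plenty of transcript or a trace, so an experiment can pass validation while removing almost nothing. Your 70% could be such a figure. Unchanged scratches would then lead you to dismiss KLF8 for lung cancer cells generally, including those that make it and might depend on it.

That is the likely position, because untreated A549 cells contain almost no KLF8 mRNA, below about half a part per million, despite the published knockdown. I would not draw your conclusion.

Choose the model again before ordering siRNAs. Use untreated controls from several RNA-seq studies on unrelated subjects, since those were not selected for a KLF8 result, and favour lines consistently well above one part per million. Test those beside your own A549 by intron-spanning qPCR, with positive, no-template and no-reverse-transcriptase controls. Read the raw Ct values: the mid-thirties, or five or more cycles behind the housekeeping gene TBP, is a warning. Stocks differ, so convincing expression in yours would override the public data. Otherwise, move the scratch assay to a line with clear KLF8 RNA and protein.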